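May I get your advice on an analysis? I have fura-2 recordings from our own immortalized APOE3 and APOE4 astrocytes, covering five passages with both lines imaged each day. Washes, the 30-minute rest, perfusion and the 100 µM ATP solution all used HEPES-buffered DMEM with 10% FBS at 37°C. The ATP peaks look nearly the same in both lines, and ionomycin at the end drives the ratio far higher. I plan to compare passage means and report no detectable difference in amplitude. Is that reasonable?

The standard approach is to compare the peaks and take a match at face value, which can mislead when cells have been washed into plain saline. A few minutes without serum or its lipoproteins can bring immortalized APOE3 responses up to those of APOE4. Your cells, however, had 10% FBS throughout the rest, perfusion and stimulus. Thirty minutes also amply covers recovery from any serum-free loading. That explanation does not apply, and the ionomycin response argues against dye saturation.

Go ahead as planned. Subtract background at both wavelengths, calculate F340/F380, and take each cell's peak minus its resting ratio. Average within coverslips and then within passages. Compare the five pairs of means with a paired t-test, and give the estimated difference with its 95% confidence interval so readers can see how large an effect remains possible.

Describe the recording medium in your methods, and report resting ratio and decay alongside amplitude. If the analysis agrees with your impression, say that you detected no peak difference in these lines under these conditions.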